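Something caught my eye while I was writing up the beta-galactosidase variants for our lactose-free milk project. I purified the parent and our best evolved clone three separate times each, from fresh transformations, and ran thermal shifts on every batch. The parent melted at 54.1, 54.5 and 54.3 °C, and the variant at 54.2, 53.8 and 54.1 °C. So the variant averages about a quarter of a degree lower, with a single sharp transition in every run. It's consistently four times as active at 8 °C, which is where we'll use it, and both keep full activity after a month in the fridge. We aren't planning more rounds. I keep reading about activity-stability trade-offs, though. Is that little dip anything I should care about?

No, that dip is nothing to worry about. The difference is about 0.27 °C, smaller than the 0.4 °C spread among batches of either protein, and three preparations each don't distinguish it from zero. Even if it were real, it wouldn't matter for an enzyme working about 46 °C below its melting temperature. Your month in the fridge is the more relevant stability test, and the variant passed it.

Trade-offs between activity and stability are common in cold-adapted enzymes, but they aren't obligatory, and the ones people worry about usually cost several degrees or more.

For the write-up, you could say: "The variant was four times as active as the parent at 8 °C, with no detectable change in apparent melting temperature (54.0 ± 0.2 °C versus 54.3 ± 0.2 °C, mean ± SD of three independent preparations). Both enzymes retained full activity after one month of refrigerated storage." Show the six individual values if you include a figure, and carry on writing. You don't need more melts.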